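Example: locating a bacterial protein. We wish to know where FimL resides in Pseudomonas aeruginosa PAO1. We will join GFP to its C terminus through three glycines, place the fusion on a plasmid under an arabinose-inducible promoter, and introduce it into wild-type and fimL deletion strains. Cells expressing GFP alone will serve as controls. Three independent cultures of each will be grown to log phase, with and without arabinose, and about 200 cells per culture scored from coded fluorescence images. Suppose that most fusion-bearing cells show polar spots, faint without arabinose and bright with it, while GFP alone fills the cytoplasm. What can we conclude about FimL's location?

If I imagine this ending in a false polar assignment, the step my controls would have missed is the behaviour of the fusion itself. Diffuse GFP shows that the tag alone doesn't seek the poles, but it can't tell me whether excess FimL-GFP spills onto unnatural sites or aggregates. Aggregates are pushed towards the poles by the nucleoid, so they could look convincing.

For overproduction to explain the result, though, I'd expect diffuse signal at low expression, with spots appearing as the level rises. Here most cells already have polar spots without arabinose, and induction brightens the same pattern. Leaky plasmid expression isn't necessarily as low as native expression, but the artefact would have to be well established even at this faint level. That seems less likely than a real polar binding site. Spots in the deletion strain also mean that the fusion needs no native FimL to get there.

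Could the tag instead misfold FimL at any concentration? That is possible, but nothing here points to it, and a polar address makes sense for a protein that works with the polar type IV pilus system. Rescue of twitching in the uninduced deletion strain would be an easy confirmation that the fusion functions.

I would conclude that FimL is most likely concentrated at the cell poles in log-phase PAO1, resting that conclusion mainly on the uninduced cells. I wouldn't use the induced images to estimate what fraction of native FimL is polar.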